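What does your inhibitor do when it has nothing to inhibit? Sleep researchers use ivermectin to switch off neurons fitted with an engineered channel, yet high doses reduce sleep even in mice lacking a functional one. A drug's own effect on the readout gets folded into any comparison with vehicle, unless it is measured separately.

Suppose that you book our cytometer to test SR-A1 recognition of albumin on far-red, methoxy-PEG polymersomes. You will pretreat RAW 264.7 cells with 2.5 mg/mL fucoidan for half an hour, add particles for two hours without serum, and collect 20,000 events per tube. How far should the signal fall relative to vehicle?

Your comparison also captures every action of the drug, with fucoidan in place of ivermectin and uptake in place of sleep. Short of cells lacking SR-A1, a practical stand-in for the channel-free mouse is a particle with no albumin to recognise. Under these conditions, saturating fucoidan raises uptake of such bare polymersomes across surface chemistries, for reasons still unknown. Your coated signal may therefore fall little or not at all, even with real blockade.

Please bring bare and coated samples, each with fucoidan and vehicle, plus matching cell-only backgrounds. Wash the cells before treatment. Unlike the sleep researchers, you may have no clean lower dose, because inhibition can require saturation. Expect the bare signal to rise, and look for recognition as a coated fucoidan-to-vehicle ratio below the bare one.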